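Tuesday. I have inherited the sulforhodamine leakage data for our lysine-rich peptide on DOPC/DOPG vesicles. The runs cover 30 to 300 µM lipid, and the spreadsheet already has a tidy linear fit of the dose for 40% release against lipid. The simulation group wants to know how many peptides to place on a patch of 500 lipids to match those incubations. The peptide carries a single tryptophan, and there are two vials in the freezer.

The slope is tempting, but leakage gives only apparent binding, with partition coefficients possibly severalfold high. That expectation rests on little evidence, so I must measure rather than rescale.

I'll record blank-subtracted tryptophan spectra of matching dye-free incubations and fit two log-normal bands, locking the free band's position and width to a peptide-only standard. Its amplitude relative to the standard's, times the standard's concentration, gives free peptide. The patch then needs 500 × (total − free)/lipid peptides. I'll cover our peptide and lipid ranges and interpolate, since partitioning can rise and fall with either.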